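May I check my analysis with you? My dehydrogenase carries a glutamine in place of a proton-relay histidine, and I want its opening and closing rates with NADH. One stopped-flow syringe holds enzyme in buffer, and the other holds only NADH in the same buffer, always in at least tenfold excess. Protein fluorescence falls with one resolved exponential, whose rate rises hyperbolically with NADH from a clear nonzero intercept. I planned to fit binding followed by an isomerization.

Your two-step analysis suits this experiment. Relay mutants cause trouble when closure is driven by an added trapping ligand that must deprotonate after binding. That first-order step can become the bottleneck even at saturation, and chemically different traps are then needed to tell it from closure. Your syringes contain just enzyme and NADH, so no ternary complex forms and there is no trap chemistry to untangle.

Fit the observed rates to:

k_obs = k_open + k_close[NADH]/(K_d + [NADH])

Here K_d describes the initial complex, which is assumed to equilibrate quickly relative to the isomerization. The intercept gives k_open. The plateau gives k_open + k_close, so subtract the intercept before quoting a closing constant. Cover concentrations on both sides of K_d, keeping in mind that NADH absorbs some of the protein's emission at the high end.

As a routine check, calculate the overall dissociation constant, K_d·k_open/(k_open + k_close), and compare it with an equilibrium titration corrected for inner filtering. Analyze wild type under matching conditions, and report both pairs of rate constants with their uncertainties.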